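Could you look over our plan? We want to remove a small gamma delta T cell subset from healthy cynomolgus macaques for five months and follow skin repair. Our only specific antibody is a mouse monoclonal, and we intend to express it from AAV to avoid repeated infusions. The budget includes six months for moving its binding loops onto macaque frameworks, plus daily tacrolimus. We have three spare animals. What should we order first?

Order a simple chimera and try it in your three spare animals before paying for grafting or tacrolimus. Mouse variable domains do not always provoke enough anti-drug antibody (ADA) to end expression, and even macaque-derived antibodies can provoke ADA. Months of drug-free depletion are established only for one antibody in SIV-infected rhesus macaques, so your healthy cynomolgus animals need their own test.

Fuse the unchanged variable domains to macaque constant regions, using IgG1 with M428L/N434S and a C-terminal C9 tag on the heavy chain. Use a CMV enhancer/chicken β-actin promoter, furin and P2A between the chains, and three miR-142 target sites in the 3′ untranslated region. Confirm that the animals are AAV9-seronegative and that their target allotypes bind the antibody. Inject AAV9 at 3 × 10^12 genome copies/kg across six intramuscular sites.

Follow serum antibody, ADA, subset counts and tag-coated cells through week 13. If antibody collapses as ADA rises, try another clone, grafting or immunosuppression. If it plateaus and the subset stays absent, start the skin study with that vector alone.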